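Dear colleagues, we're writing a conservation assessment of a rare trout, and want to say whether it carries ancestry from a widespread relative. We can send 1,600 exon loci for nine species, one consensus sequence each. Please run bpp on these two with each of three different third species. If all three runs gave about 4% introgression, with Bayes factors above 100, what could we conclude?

You could conclude that three-species models favour the event. All three runs make the same kind of reduction, however, and agreement among repeats says little about a decision common to them all. People who measure membrane fusion find that replicates can agree, yet the signal changes greatly when the two vesicle populations exchange fluorescent probes. They then decline to quote either value as the extent of fusion.

Your triplets are like replicates in one labelling arrangement. Their intervals leave out the effect of ignoring six species and any gene flow involving them, so your assessment could state hybrid ancestry with unearned certainty.

With one sequence per species, decisive support for a few percent can be lost or regained as species and other events are modelled. This rests on limited evidence, and no version is known to be the correct one. We suggest starting all nine species now, then adding sets of about five that include lineages with major gene flow. We would fit both sizes with and without those events. If Bayes factors stay above 100, report introgression as supported. If the verdicts conflict, write "unresolved" in the assessment.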